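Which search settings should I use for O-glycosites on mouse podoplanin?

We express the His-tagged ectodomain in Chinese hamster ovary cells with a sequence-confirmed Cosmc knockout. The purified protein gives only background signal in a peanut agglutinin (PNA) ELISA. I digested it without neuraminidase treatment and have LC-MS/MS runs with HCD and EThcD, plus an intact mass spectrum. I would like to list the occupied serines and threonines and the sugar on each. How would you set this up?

Best answer: Search for core 1 (Gal-GalNAc) as well as Tn (a single GalNAc). Cosmc knockouts can retain a little core 1 that mass spectrometry detects even when PNA does not. A Tn-only search cannot match those peptides, so your protein would look more uniform than it is.

1. Start from the genotype. You removed a chaperone, while the gene for the synthase, C1GALT1, is intact. Some enzyme might still fold, although that explanation is untested. If you ever need material free of core 1, knock out the synthase and verify the product.

2. Keep purifying through the His tag. Jacalin is also suitable because it binds both structures, whereas the Tn-binding lectin VVA can leave core 1 behind.

3. In your very first search, set HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable modifications on serine and threonine. Let them occur together, and allow enough modifications to fill every site on a peptide. This step matters most.

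4. Since you skipped neuraminidase, look for m/z 274.092 or 292.103. If either appears, include sialylated forms at +291.0954 Da per NeuAc.

5. Test each core 1 hit for a precursor 162.0528 Da above its all-Tn counterpart and an oxonium ion at m/z 366.140. Place the sugars using EThcD, because core 1 plus a separate Tn has the same mass as one galactosylated core 3. Label sites you cannot resolve as ambiguous.

6. Inspect the peptide and intact spectra for hexose increments that remain unexplained. Glycoforms ionize differently, so their intensity ratios are only approximate.

Findings differ among labs, and the residual amount has not been quantified. Your hamster cells may make none that you can detect, so let steps 5 and 6 decide what you report.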